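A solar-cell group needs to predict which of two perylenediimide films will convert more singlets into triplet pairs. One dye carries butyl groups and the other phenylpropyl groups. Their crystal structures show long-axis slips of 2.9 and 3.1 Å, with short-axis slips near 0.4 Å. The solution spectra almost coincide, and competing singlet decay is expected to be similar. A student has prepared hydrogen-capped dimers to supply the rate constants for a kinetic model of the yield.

Work backwards from the yield. If fission at rate k_f competes with loss at rate k_0, the fraction converted is k_f/(k_f + k_0). Relative fission rates follow V² exp(−ΔE/2kT), where V is the coupling and ΔE is the triplet-pair energy minus the singlet energy. A twofold error in V thus becomes a fourfold error in rate.

Excitation energies barely register imide substituents, because the frontier orbitals have nodes at nitrogen. V, however, arises between molecules. At these slips, chain hydrogens can lie near carbons carrying the neighbour's active orbitals. Hydrogen and methyl caps both remove those contacts, potentially changing V up to about twofold. The direction varies, so the error need not cancel between films.

The calculation therefore runs as follows.

1. Inspect the intact dimers. Retain each contacting chain through the contacting atoms, at least to ethyl, preserving its orientation and the crystal slips and spacing.
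2. Compute ground, excited singlet, triplet, cation and anion monomer states, starting with CASSCF(8,8).
3. Mix both charge-transfer configurations into the singlet excitations to form state i, and separately into the triplet pair to form state f. This typically raises V about tenfold.
4. Correct the Hamiltonian elements H for the overlap S, giving V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²). Evaluate both exciton combinations, because the dark one may couple more strongly.
5. Compare V with the full-substituent value for each packing with contacts at one affordable level. Lengthen caps that disagree, and reuse the validated models. Support for ethyl is limited and computational, and the role of contacts is inferred, so this check matters.
6. Obtain ΔE with dynamic correlation, for which hydrogen caps suffice, and calculate the relative rates.

With equal loss rates, the faster film converts more singlets. Name it only if its lead clearly exceeds the truncation error carried through V².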